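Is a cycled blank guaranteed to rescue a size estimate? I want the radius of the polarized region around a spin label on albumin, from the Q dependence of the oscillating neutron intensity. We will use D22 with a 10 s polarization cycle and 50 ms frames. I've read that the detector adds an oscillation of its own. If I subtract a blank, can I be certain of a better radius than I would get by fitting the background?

A quick fit to mean-subtracted data could count background as structure and distort your radius. Leaked spots oscillate by almost 0.1% on this detector, and spread along its wires is the likely source of a time-dependent background that can rival the low-Q signal.

Blank subtraction is workable, but it assumes a stable detector and has not been shown to outperform fitting.

Minimize leakage and avoid normalizing by an unchecked spot. Give the blank the sample's microwave cycle, trigger, framing, geometry and beamstop, with comparable statistics. A dilute blank removes some real signal. Matched solvent should not, but confirm that it reproduces the spot modulation.

Scale the runs alike and remove their cycle means, leaving Z for each frame k of M. Form C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M), then subtract the blank's values at every Q.

Fitting a background that varies in Q and time, with the bulk polarization change constrained by NMR, should give similar amplitudes, though somewhat different time constants. Derive your radius from the blank-corrected coefficients, and cross-check by fitting with the same Fourier smoothing and polarization change.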